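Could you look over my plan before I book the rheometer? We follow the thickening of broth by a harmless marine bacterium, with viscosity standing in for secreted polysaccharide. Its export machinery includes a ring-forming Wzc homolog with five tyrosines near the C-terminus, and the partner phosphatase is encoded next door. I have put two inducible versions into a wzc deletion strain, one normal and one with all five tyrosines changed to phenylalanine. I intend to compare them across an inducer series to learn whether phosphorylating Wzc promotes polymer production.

A thin broth from your mutant would suggest that phosphorylation promotes production, even if it really inhibits it. Unmodified tail tyrosines can grip the next subunit through their hydroxyls. Phenylalanine can release that grip just as phosphate does, so your supposedly unphosphorylated protein may act phosphorylated at every inducer level.

Keep all five tyrosines, and change the Walker A lysine, found by alignment, to alanine. Express this inactive version and normal Wzc in your current host and in one also lacking the phosphatase. Measure polymer mass alongside viscosity, which also depends on chain length.

If inactivation raises yield and phosphatase loss lowers it, phosphorylation inhibits production. The opposite pattern means stimulation. Two decreases could reflect required cycling, lost protein or poor nucleotide binding. Inactive Wzc should give the same yield in both hosts if the phosphatase works by undoing its activity.

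Blot for Wzc and phosphotyrosine, judging inactivation in the phosphatase-free host, where the signal is not being erased. Trust your phenylalanine construct as an unphosphorylated mimic only if it matches inactive Wzc.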